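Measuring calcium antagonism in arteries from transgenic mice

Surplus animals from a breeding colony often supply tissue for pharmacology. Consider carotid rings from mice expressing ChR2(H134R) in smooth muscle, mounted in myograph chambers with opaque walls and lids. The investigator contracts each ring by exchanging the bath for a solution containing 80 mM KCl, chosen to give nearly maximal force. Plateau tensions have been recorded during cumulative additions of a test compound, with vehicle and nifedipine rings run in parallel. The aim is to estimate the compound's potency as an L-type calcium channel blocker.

These records can be analyzed as a conventional potassium contraction assay.

The genotype would matter if blue light supplied the stimulus. Strongly illuminated ChR2 appears to carry enough calcium to bypass L-type channels, making an effective blocker seem feeble, and it also conducts protons, raising intracellular pH. In that setting, one compares light-response curves with and without saturating nifedipine and stays at intensities where the drug abolishes contraction.

Here the rings are in darkness and potassium depolarizes them. ChR2 needs light to open, and depolarization alone does not activate it. It therefore supplies neither a calcium bypass nor a proton flux, and there is no reason to weaken the stimulus or add an optical calibration.

First, confirm that each ring had a steady baseline and reached a stable KCl plateau before dosing. Subtract the baseline from all readings to obtain active tension.

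Second, inspect the positive control. Nifedipine at 1 µM should remove nearly all of the KCl response.

Third, divide the active tension at each concentration by that ring's initial plateau. Divide this fraction by the corresponding fraction in the time-matched vehicle ring, then subtract the result from one to obtain inhibition.

Fourth, fit inhibition to E = Emax/[1 + (IC50/C)^h], where C is concentration, Emax is maximal inhibition, IC50 is the concentration giving half of that maximum, and h is the slope. Summarize log IC50 across animals, averaging rings from the same animal first.

Finally, report the potassium concentration with the estimate, since the potency of many calcium antagonists depends on membrane potential. Relaxation of a KCl contraction is consistent with L-type block, but effects on the contractile machinery can also produce it. Calcium current recordings establish the mechanism.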